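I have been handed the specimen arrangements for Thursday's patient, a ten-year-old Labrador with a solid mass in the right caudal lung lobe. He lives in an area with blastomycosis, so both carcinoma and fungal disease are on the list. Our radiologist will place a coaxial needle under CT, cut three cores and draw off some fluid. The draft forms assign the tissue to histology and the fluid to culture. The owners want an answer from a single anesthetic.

If the cores miss tumor, nobody will look for it in that fluid. I'll ask for aspiration straight through the introducer after coring, just before withdrawal, so no second needle is needed. I'll keep the culture portion sterile and unfixed, then put the rest in formalin for a paraffin cell block, however good the cores look. Blocks detect fewer cancers than cores, but partly different ones, so malignancy in either counts. In people this may roughly halve misses, on limited evidence. For dogs, I'll log both results against final diagnoses.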